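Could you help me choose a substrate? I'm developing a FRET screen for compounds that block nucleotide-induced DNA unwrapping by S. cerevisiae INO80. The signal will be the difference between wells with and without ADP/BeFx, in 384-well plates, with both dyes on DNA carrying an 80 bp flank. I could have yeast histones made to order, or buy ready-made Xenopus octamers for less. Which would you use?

Your screen depends on a switch between two states, and the cheaper option asks a protein to make that switch on another organism's version of its partner. Substitutes like this can permit binding while altering the balance between states. If the transition is suppressed before any compound is added, an inhibitor has little left to inhibit.

With yeast INO80, the extra unwrapping caused by ADP/BeFx is seen structurally on yeast nucleosomes, whereas Xenopus complexes look much the same with or without it. The frog histones probably favor the ground state. I would expect a poor signal window from them, and you might abandon a workable assay or overlook real inhibitors. That prediction comes from structures, so the FRET response itself needs testing.

Order the yeast proteins, because the histones' origin governs the behavior you are screening. You need yeast H2A, H2B and H3. Ask for Xenopus H4, which is easier to produce and shifts sliding rates twofold at most. Don't approve a cheaper batch merely because it responds to flank length, since frog nucleosomes do that normally while sliding about 45-fold more slowly at 10°C. Before committing the library, run a pilot plate on the matched nucleosomes and check that adding analog gives a reproducible FRET change.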